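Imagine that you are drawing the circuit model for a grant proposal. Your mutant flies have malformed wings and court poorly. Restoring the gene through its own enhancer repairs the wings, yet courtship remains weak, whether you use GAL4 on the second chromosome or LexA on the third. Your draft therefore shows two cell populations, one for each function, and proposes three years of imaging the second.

A rescue score reflects what the driver does as well as what it delivers. An enhancer fragment can itself suppress a behavior in normal flies while sparing anatomy, and both your drivers contain the same one. Your second population might not exist.

Before drawing it, measure courtship with each driver alone in nonmutant males, at the rescue copy number, against matched driverless males. Then rescue without that fragment, using an unrelated enhancer that covers the same candidate cells and is harmless alone. If wings and courtship both recover, the earlier failures no longer justify a second population.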